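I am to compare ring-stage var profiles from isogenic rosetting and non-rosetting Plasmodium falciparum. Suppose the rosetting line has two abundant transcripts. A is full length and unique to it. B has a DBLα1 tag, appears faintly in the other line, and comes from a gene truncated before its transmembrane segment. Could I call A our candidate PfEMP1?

I would be discarding a candidate on an all-or-nothing rule, and such rules lose real but untypical cases. In metabolite mass spectrometry, an intensity filter deletes faint ions needed to establish a compound's mass. In rosetting lines, demanding exclusivity can discard the adhesin and leave a passenger, apparently displayed beside it, that stains nearly every mature infected cell.

That requires a reject capable of doing the job. B cannot encode a membrane-anchored PfEMP1, so dropping it loses nothing.

Two intact variants would both need functional testing, but here A is my candidate. I will make its NTS-DBLα domain alone and confirm as usual that it binds erythrocytes and that IgG against it stains infected cells and disrupts rosettes.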